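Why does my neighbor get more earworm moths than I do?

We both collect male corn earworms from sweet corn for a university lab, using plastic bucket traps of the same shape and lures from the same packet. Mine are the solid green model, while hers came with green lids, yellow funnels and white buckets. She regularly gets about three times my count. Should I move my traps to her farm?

Best answer: Try her traps on your farm first. Night-flying males appear to home in on brightness as well as pheromone, and green plastic blends into corn. That alone could cost you half your catch or more. Bare wire cones have the same weakness, which is why wrapping cone and collector in white cheesecloth helps, by varying amounts.

Borrow several of her yellow and white buckets and pair them with yours, using identical lures. Trade positions every evening and compare each bucket's portion of its pair's nightly total. If hers keep winning, change models.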